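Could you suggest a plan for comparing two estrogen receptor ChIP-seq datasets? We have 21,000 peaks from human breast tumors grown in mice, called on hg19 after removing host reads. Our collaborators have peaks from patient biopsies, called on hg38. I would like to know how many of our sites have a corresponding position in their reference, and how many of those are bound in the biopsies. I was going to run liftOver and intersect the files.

Your plan is sound. Extra work would be needed if you were seeking orthologous sequence in a species as distant as mouse. At that distance, each alignment pipeline misses regions that another finds, so liftOver failures need checking against an independent multispecies alignment. Your tumors grew in mice, but the peaks are human, and hg19 and hg38 are two assemblies of the human genome. Their sequence is nearly identical in most places, so one chain file is enough.

1. Run liftOver on your peaks with the hg19ToHg38 chains and the default minMatch of 0.95.
2. Divide the number of converted peaks by 21,000 to get the fraction with a corresponding position. Expect nearly all of them to convert. If many fail, check the chain direction and chromosome names.
3. Intersect the converted peaks with the biopsy peaks, and divide the number that overlap by the number converted.

List the leftover peaks as not converted to hg38, and keep them separate from those that converted but have no biopsy peak.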